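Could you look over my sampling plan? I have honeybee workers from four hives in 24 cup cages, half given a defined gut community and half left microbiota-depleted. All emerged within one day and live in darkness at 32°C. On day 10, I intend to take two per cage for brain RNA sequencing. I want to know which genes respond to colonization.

Collect about ten per cage at random, and postpone choosing the two. Even in darkness, some workers turn forager-like by day 8, in proportions that vary widely among cages. That change can involve roughly ten times as many brain genes as colonization.

1. Catch pollen-filled nurses and returning pollen foragers from your four hives as references.
2. Weigh bodies and guts. While removing brains, score hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Keep the gutted carcasses unwashed at −80°C. Extract each in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry with treatments balanced across runs.
4. Divide each hydrocarbon peak by total hydrocarbon area. Cluster using Euclidean distances and Ward's criterion, naming clusters from the references. Forager-like bees should be lighter, with smaller glands.
5. Test whether colonization predicts state using a binomial mixed model. If so, pick brains randomly and report adjusted and unadjusted results. Otherwise, balance states between treatments.
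6. Fit expression ~ treatment + state + batch, with cage nested in colony as random effects.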